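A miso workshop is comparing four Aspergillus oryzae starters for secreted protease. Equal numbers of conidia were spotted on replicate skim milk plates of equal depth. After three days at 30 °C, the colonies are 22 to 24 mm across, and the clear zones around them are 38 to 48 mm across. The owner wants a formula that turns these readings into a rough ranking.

A halo arises as secreted enzyme diffuses outward and digests milk protein. Clearing reaches radius H/2 and the colony covers radius C/2, leaving a visible width of (H − C)/2. When mycelium keeps pace with clearing, this approaches zero despite secretion, and a week at 4 °C is needed to halt growth while digestion continues.

Here, however, every clear zone extends well beyond its colony, so refrigeration is unnecessary. Calculate the widths now, average the replicates, and report both diameters alongside the ranking. Confirm important differences by assaying culture supernatants.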